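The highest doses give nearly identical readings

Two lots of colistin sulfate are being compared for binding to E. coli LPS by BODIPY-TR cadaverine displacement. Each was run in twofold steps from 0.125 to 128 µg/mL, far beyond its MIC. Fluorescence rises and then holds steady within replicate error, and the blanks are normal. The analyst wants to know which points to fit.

Hastily trimming everything above the MIC would discard the plateau that anchors the fit. High doses are suspect with monocationic, surfactant-like compounds, whose fluorescence can sink from about twice the MIC, probably through probe quenching in mixed micelles with LPS. These samples are colistin, a polycationic peptide that does not show that decline, and the level readings indicate ordinary saturation.

Keep all the points. Subtract the fluorescence of LPS plus probe, fit a sigmoidal curve for each lot, and compare the half-maximal concentrations with their confidence intervals.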